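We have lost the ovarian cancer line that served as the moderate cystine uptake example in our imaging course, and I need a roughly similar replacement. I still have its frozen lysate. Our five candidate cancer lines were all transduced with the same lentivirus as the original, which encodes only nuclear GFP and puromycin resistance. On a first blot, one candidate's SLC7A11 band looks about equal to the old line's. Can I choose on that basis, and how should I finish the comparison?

Yes, a matching band is a reasonable basis for this choice.

Band matching becomes misleading when one line's SLC7A11 comes from an expression construct. The added protein tends to support less uptake than its band suggests, probably because it must compete with other transporters for SLC3A2 on its way to the surface. Your vector supplies only a fluorescent label and a selection marker. All the SLC7A11 on your blot is endogenous, so the usual broad relationship between abundance and uptake in cancer lines applies.

Finish with an ordinary quantitative Western blot.

1. Grow the candidates in the medium used for the old line and harvest them at a similar density. Use healthy, untreated cultures, since stress can alter both expression and transport.
2. Prepare three independent lysates of each, using the same buffer as for the archived sample, and measure their protein concentrations.
3. Load equal amounts, with the old lysate on every gel. Check that it shows no obvious degradation, and include a short dilution series to confirm that the signal is in the linear range.
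4. Probe for SLC7A11, subtract background and divide each band by its lane's loading signal.
5. Divide that value by the old line's value on the same membrane, then average the replicates for each candidate.
6. Take the candidate whose ratio is closest to one. If two are indistinguishable within the scatter, choose whichever grows and images better.
7. Run the class exercise once with that line, as you would with any new teaching material, and freeze several early-passage vials.

There is no reason to aim for a darker band or to set up a radiolabel calibration for this purpose. In the course notes, describe the replacement as a moderate SLC7A11 expresser expected to have broadly similar uptake, which is the precision that the blot supports.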